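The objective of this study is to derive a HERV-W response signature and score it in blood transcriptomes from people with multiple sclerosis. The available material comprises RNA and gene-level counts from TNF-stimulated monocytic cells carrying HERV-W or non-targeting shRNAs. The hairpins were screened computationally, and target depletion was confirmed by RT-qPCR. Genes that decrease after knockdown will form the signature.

Standard practice would label these genes HERV-W-dependent, overlooking that unrelated endogenous retroviruses may fall too, possibly through reduced interferon or NF-κB drive on their promoters. That possibility is poorly characterized, so we will test it before scoring patients.

We will assay five other expressed families, chosen regardless of hairpin similarity, and estimate 2^(−ΔΔCt) relative to reference genes and non-targeting cells. Confidence intervals wholly above our chosen threshold of 0.8 will support specificity within that panel. If other families decrease, the signature will be reported as reflecting several families reduced after HERV-W targeting.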